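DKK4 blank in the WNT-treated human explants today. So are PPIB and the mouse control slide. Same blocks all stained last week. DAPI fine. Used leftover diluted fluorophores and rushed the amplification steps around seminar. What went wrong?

The leftover diluted fluorophores are my first suspect. With PPIB and the mouse control also blank, this is a shared detection failure and says nothing about DKK4 induction. Assuming this is RNAscope, the causes in order are:

1. The fluorophores had deteriorated. Tyramides keep poorly once diluted in amplification buffer, so make them fresh.
2. An amplification step was missed, swapped or shortened, or the slides dried. Run AMP1, AMP2 and AMP3 for 30, 30 and 15 minutes at 40°C, then the matching HRP for 15, fluorophore for 30 and blocker for 15.
3. The imaging settings changed. DAPI doesn't test the other channels, so reload last week's settings.

Image one of last week's slides first. If it looks fine, soak the coverslip off today's PPIB slide and repeat HRP, fresh fluorophore and blocker. If dots appear, try the same rescue on the explants. A blank is less informative, so at that point start again on new sections with fresh reagents, running PPIB and dapB alone first if tissue is scarce. Should that fail too, check the oven temperature and try another kit.

On seminar days, you can stop after probe hybridisation and hold the slides overnight in 5x SSC at room temperature.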